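A leaky cell layer on day two might persuade a newcomer that a mouse stem-cell model of the blood-brain barrier has failed. Many human versions are ready by then, but the mouse cells, for reasons not understood, take about a week to tighten.

A biochemist may similarly reject a true heme-binding protein. Some TANGO2-family proteins develop their telltale absorbance only after hours with oxidised heme, perhaps because they favour reduced heme. Expectations formed on quick systems misjudge both of these slower ones.

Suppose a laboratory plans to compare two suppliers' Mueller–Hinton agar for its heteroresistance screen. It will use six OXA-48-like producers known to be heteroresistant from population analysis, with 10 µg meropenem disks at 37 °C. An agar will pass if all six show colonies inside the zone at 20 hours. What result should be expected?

The acceptance rule gives exceptional cells only the time that typical ones need, and under such rules lateness is scored as failure. An empty zone may be as unfinished as the two-day barrier or the freshly mixed protein. Some known positives may therefore look negative, and sound agar could be rejected, although how often cannot be predicted.

Colonies of these producers can remain unseen at 20 hours yet be plain by 40. Photograph overnight zones, regard empty ones as undetermined, and judge the agars after 40 hours in total. Since a longer test also ages the drug, each agar needs a susceptible strain and a disk combining 10 µg meropenem with 5 µg avibactam, incubated alongside. Check that those zones stay clear before crediting an agar with late colonies.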